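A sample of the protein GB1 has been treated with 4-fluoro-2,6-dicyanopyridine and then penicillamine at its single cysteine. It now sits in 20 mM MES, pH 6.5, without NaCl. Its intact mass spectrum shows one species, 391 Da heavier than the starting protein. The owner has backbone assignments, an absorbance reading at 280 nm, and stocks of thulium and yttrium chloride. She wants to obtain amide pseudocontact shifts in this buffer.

The shifts originate from a paramagnetic ion held at a defined position, so the derivation starts with the binding site. It forms through two condensations, one at each nitrile. These can stall when the aminothiol is dilute or salt is missing, which is why assembly normally uses 0.5 M aminothiol and 300 mM NaCl.

The pyridine contributes 127 Da and each penicillamine contributes 132 Da. The number of condensations is therefore

n = (391 − 127) / 132 = 2.

Both nitriles have already reacted. Salt matters while the site is being built, so its absence now is no obstacle. She can proceed in her present buffer without repeating the reaction.

1. Find the concentration. Protein and tag absorbances add, giving c = A₂₈₀ / [(ε + 5400 M⁻¹ cm⁻¹) × l], where ε belongs to the untagged protein and l is the path length in centimetres. With one tag per molecule, this is also the tag concentration.
2. Divide the sample in two. A portion of volume V contains cV moles of tag, so titrate about 0.6cV moles of thulium into one and the corresponding amount of yttrium into the other. Substantially more metal risks broad lines and precipitation.
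3. Record amide correlation spectra at matching pH and temperature. Because metal is limiting, some peaks from metal-free protein are expected.
4. Assign the metal-bound peaks. Both ions cause similar local changes on binding, but only thulium is paramagnetic. Subtraction cancels the shared contribution, leaving PCS = δ(thulium) − δ(yttrium).
5. Fit these differences to the structure to obtain the metal position and the susceptibility anisotropy tensor. An amide's proton and nitrogen lie close together, so their shifts should be similar in ppm, which provides a check on the peak pairings.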